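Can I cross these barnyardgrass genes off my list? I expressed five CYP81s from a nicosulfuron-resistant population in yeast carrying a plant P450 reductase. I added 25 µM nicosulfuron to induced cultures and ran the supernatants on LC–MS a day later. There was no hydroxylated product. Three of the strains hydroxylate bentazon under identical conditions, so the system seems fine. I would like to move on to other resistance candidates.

Keep all five, and retest them as microsomes. Intact yeast can give no detectable nicosulfuron product even when the P450 inside is capable of making it. Poor uptake is the likely reason, though that is unproven, and nobody can promise that different feeding conditions would help. Your bentazon result validates the assay only for bentazon.

Bead-lyse the cells cold, clear at 10,000 × g, and pellet membranes at 100,000 × g. Use 250 µg protein and 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM and incubate at 28 °C for 20 minutes, or up to 120 for weak activity. Stop with an equal volume of acetonitrile:HCl (99:1), spin, and inject promptly, because acid hydrolyzes sulfonylureas.

Run maize CYP81A9 on nicosulfuron alongside empty-vector and no-NADPH controls. Look for NADPH-dependent product above background at m/z 427 in positive mode, confirmed by accurate mass and fragmentation. A blank is interpretable only if CYP81A9 works.

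If you later try pinoxaden or clodinafop, microsomes can be the format that fails. Follow those negatives with 24-hour feeding against empty-vector yeast.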